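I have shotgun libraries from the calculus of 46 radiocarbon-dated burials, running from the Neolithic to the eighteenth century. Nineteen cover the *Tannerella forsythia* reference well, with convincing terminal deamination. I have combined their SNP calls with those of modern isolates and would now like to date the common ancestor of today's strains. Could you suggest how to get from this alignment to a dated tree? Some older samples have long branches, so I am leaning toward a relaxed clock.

Before fitting any clock, establish that your tips belong to one species. Old calculus frequently contains the sister species *Candidatus* Tannerella abscondita, whose reads map to your reference with good depth and real deamination. Because it lacks prtH and forsylisin, it passes for an early form that later became virulent. It could explain your long branches, and a relaxed clock could absorb the species difference as rate variation and return misleading dates.

I would rebuild the alignment in this order.

1. Assemble and bin each burial's reads separately, without a reference. Accept bins with at least 50% completeness and under 10% contamination, favoring those that reach 90% and 5%.
2. Collect isolates and ancient and modern metagenome-assembled genomes from throughout *Tannerella*. Include unnamed ones, or you may omit the very relative you need to detect.
3. Cluster everything with dRep at 95% average nucleotide identity (ANI). This is the decisive step, because it determines which burials belong in your analysis.
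4. Check that clusters form clades with both universal and species-derived markers. Be wary of poor singletons, and consider joining clusters at 93–95% ANI if the trees do not separate them. Display completeness and contamination beside the tips to expose grouping by quality.
5. Map all libraries against one representative of every cluster simultaneously. Set mixed samples aside, since their consensus may combine two species. Label burials that failed to assemble as provisional.
6. Build a separate SNP alignment for each species. Revisit any tip that retains excess SNPs or shares a set of missing genes with others, although missing genes alone cannot identify it.

Now test the *T. forsythia* alignment for temporal signal, using root-to-tip regression and date randomization after masking recombination. Compare clock models only if that signal exists, and run them with and without the provisional samples. If your oldest burials carry the sister species, expect a shorter calibration span and wider date intervals.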